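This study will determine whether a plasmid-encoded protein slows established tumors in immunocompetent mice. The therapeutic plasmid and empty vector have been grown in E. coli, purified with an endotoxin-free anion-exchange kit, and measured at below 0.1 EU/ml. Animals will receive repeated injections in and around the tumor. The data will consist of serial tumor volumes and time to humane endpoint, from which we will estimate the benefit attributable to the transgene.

Both plasmids will undergo identical Triton X-114 extraction before efficacy testing. Kit-purified DNA can retain bacterial immunostimulants that endotoxin testing misses, inflating benefit against saline or obscuring it against empty vector.

DNA at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, will receive 0.03 volumes of TE-equilibrated detergent. It will be vortexed, iced for 15 minutes, warmed at 37°C for ten minutes, and spun at 400 × g for two minutes at room temperature. After three extractions, retaining the upper phase each time, DNA will be isopropanol-precipitated, ethanol-washed, and redissolved.

Because the supporting evidence is limited to one laboratory, a pilot will compare PBS with kit-only and extracted empty vector, matched for batch, dose, and supercoiled fraction. A delay lost on extraction will be read as contamination. Only a persisting delay will prompt investigation of CpG or other DNA sensing.

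The primary contrast will be extracted therapeutic plasmid versus extracted empty vector, using a mixed model of log tumor volume over time. Survival will be secondary because it can miss the background effect.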